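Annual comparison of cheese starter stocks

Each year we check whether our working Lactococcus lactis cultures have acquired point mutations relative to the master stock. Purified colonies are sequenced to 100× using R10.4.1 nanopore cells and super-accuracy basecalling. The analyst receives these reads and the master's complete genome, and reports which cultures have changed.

1. Map reads and pool Clair3 and PACU sites, because `--haploid_precise` can silently reject true SNPs as heterozygous.
2. Recount that pool in every colony, requiring clear majorities on both strands or recording N. Clair3's list alone omits universally rejected SNPs.
3. Rescue heterozygous calls only with PACU and read support, because blanket acceptance increases errors.
4. Include uniquely mapping, normal-depth repeats, because long reads resolve them.
5. Validate against Illumina and review close groupings with polished assemblies, because this workflow is unproven in Lactococcus and the better approach varies by species.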